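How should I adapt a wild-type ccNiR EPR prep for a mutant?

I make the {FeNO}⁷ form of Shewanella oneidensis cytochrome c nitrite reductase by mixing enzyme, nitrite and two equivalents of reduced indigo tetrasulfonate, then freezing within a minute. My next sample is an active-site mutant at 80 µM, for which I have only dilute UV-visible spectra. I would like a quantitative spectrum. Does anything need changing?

Yes, add a large excess of an NO donor after the reduction, and allow about 90 minutes overall.

Wild type makes a stable nitrosyl in seconds. A mutant's nitrosyl may keep losing NO while turnover drains the reductant, in which case you should expect to miss half to two thirds of your signal. Free NO drives that loss in reverse and can bring occupancy close to complete.

For 80 µM enzyme, use 160 µM reduced dye and 2 mM nitrite in anaerobic HEPES at pH 7. After 30 minutes, add diethylamine NONOate to 2.4 mM, allowing for dilution. Keep its 20 mM stock anaerobic and at pH 11 or above. Cap the tube, leave it an hour, and freeze without admitting air.

The wait matters because reduction seems to be pulled along by slow proximal ligand dissociation. With a half-life of 30 minutes, for example, ten minutes gets you only a fifth of the way.

These amounts have not been optimized, so check against a tube frozen before donor addition and integrate both against Cu-EDTA. Expect a mainly five-coordinate product, which may be off the catalytic cycle.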